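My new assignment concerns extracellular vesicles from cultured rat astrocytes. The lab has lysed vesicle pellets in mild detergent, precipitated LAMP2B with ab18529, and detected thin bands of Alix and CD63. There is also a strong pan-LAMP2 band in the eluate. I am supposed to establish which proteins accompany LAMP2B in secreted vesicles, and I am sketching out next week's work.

An ab18529 precipitate can contain a good deal of LAMP2A, and LAMP2A associates with both Alix and CD63. Our thin bands are just what I would expect if they arrived on that isoform. The pan-LAMP2 signal offers no reassurance, since the isoforms share their luminal domain and run together.

I cannot assume that rat vesicles behave like the one human cell line behind this warning. My first job is therefore to probe the eluate with a LAMP2A-specific antibody that works in rat, with a LAMP2A pulldown alongside for comparison.

If LAMP2A shows up, I need vesicles from astrocytes edited at exon 9A. I must check that the vesicle lysate itself still contains LAMP2B, Alix and CD63, because altered loading would confuse the result. Then I will repeat the capture. Bands that vanish depended on LAMP2A. Bands that stay can be assigned to LAMP2B, provided that removing LAMP2B abolishes them.

If editing proves impractical, I will describe the capture as mixed and make no claim about a LAMP2B complex.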